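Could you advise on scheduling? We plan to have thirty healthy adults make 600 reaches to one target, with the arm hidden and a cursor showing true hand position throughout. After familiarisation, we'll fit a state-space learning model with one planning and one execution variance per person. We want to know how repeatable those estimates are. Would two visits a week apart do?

Repeatability is useful only if the estimates mean what you think, so I first looked at your single variance per source. When a fit holds something steady that really varies, its other parameters take up the difference, and may do so reproducibly.

During adaptation to a rotation, planning noise appears to grow with the magnitude of the fast learning state. Constant-noise fits then overstate execution noise and understate planning noise. But this requires a perturbation to drive that state well away from zero. Your cursor always reports the true position, so there is no such excursion, and constant variances are a reasonable choice.

Go ahead with two visits. Keep the target, pacing and familiarisation identical, fit each visit separately as planned, and report between-visit agreement for both variances with confidence intervals.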